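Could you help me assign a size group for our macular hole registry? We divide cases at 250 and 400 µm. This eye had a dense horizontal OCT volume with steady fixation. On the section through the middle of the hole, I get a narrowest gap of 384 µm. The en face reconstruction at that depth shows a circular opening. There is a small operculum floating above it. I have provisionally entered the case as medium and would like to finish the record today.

A hasty upgrade to large, just because 384 µm is a horizontal reading near a cutoff, would misclassify this eye.

Horizontal scans read low when a hole is oval with its long axis pointing elsewhere, or when widely spaced lines miss its center. That is common enough for standard rasters to fall short by roughly 50 µm on average. Your opening, however, is circular at the waist, so every meridian gives essentially the same gap. Your dense volume also provides a section through the middle. The ordinary measurement is appropriate, and I would finish as follows.

1. Open the central section in the 1:1 µm display, and confirm that the hole is no wider on the neighboring sections.
2. Check that the caliper spans the narrowest gap between the walls, runs parallel to the pigment epithelium, and stays clear of the operculum.
3. If the placement holds, enter 384 µm with nothing added, noting the scan mode and the round outline.

You can keep the case as medium without bringing the patient back.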